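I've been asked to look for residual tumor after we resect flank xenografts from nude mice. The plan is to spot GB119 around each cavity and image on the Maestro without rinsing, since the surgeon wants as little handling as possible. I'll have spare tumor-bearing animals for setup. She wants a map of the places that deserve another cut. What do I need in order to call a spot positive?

My first thought was to threshold a Cy5 image, but all the unused probe will still be in the cavity. Quenched probe isn't perfectly dark, and one dye spectrum would lump its light together with the signal I want.

There may be a way to separate them here. GB119 activated on flank tumor has a shifted spectrum relative to intact probe in a tube or on skin. I have only one example to go on, with no size put on the shift, so my setup needs to include a check.

1. I'll record untreated tissue and the bare stage, exciting at 575–605 nm with a 645 nm emission filter and collecting 630–850 nm in 10 nm steps.
2. I'll apply 2–3 µl drops of 10 µM probe. My intact reference will come from skin imaged immediately, together with a tube of probe.
3. My activated reference will come from tumor at its peak, around 30 minutes. I'll subtract autofluorescence from both references.
4. I'll unmix each cavity into intact probe, activated probe, tissue and stage. Only the activated component goes on the surgeon's map.
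5. A separate tumor site will get probe plus a 100-fold excess of GB111-NH2. It can't double as my intact reference, since it may hold some activated probe.

I want to see activated signal climb on tumor, stay low on normal tissue and drop with inhibitor. All sites must be compared unrinsed, because washing alone takes away a little over half the activated signal from a live flank tumor.

Suppression will tell me the signal needs the enzyme, but it won't explain the shift. If something like nonspecific binding is responsible, intact probe that soaks into the wound could pass for activated.

Finally, I'll process tumor, normal and inhibitor sites with and without the intact component, since its benefit is unproven. If the maps barely differ, I'll use one dye spectrum with baseline subtraction. Otherwise I'll keep both components, and the inhibitor site stays either way.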